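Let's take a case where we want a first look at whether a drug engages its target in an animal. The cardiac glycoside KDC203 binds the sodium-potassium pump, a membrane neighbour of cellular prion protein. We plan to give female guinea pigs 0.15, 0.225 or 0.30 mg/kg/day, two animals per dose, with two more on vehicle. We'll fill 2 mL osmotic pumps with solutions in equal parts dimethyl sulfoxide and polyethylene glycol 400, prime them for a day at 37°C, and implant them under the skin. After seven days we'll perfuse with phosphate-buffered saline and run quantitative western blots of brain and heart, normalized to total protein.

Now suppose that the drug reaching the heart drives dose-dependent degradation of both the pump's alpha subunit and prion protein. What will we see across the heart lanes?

We will see both the alpha subunit and prion protein fade as the dose rises. The two vehicle lanes will be strongest, with progressively weaker signals at 0.15, 0.225 and 0.30 mg/kg/day, while total protein stays comparable. The alpha subunit will run near 100 kDa, and prion protein as a broader set of glycosylated bands at roughly 25 to 37 kDa.

Seven days of continuous delivery gives degradation time to lower both pools, and priming means that dosing starts promptly. We might wonder whether the solvent changes the drug's potency, but the pumps release only around 10 µL per hour, which is quickly diluted in body fluids, so the heart meets the drug in plasma. Every animal, including the controls, also receives the same mixture, leaving the solvent no plausible way to create a gradient across doses.

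With two animals per group, neighbouring doses may overlap, and we should expect the clearest contrast between vehicle and the top dose. That parallel decline in the two proteins will be our first evidence of target engagement in the heart.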